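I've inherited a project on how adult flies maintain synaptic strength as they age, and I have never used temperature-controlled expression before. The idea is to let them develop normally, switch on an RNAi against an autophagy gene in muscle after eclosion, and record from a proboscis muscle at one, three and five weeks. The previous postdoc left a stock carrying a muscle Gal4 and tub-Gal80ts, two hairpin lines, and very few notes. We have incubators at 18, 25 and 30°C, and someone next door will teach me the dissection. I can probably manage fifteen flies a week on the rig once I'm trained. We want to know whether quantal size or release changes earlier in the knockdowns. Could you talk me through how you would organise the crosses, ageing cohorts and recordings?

I'd raise everything at 18°C, shift adults to 30°C, and stagger the cohorts so that knockdowns and controls of different ages reach the rig together. First run a pilot, because flies age quickly at 30°C and five weeks may leave only a few unusually hardy survivors.

1. Check the stock by crossing it to UAS-GFP. Your proboscis muscle should be dark at 18°C and fluorescent after a few days at 30°C, and stay so with age.
2. Cross driver virgins to each hairpin and to a control hairpin, such as luciferase or mCherry, from the same library and background. Allow about three weeks at 18°C, and set fresh crosses every two weeks.
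3. Collect one sex, give them two or three days at 18°C to mature, and count age from the shift. Keep about 20 per vial, flip every two days and log deaths. Age at least three times as many as you need.
4. During your training, measure survival and test both hairpins by qPCR on thoraces and Ref(2)P accumulation in the recorded muscle. If more than about half the controls die by five weeks, use one, two and three weeks. Don't compromise at 25°C, where Gal80ts is only partly inactivated.
5. Begin with the stronger hairpin and its control. Twelve flies per group at three ages makes 72 good recordings, or about seven to eight weeks allowing for failures. Then add a preshift baseline to check for leak, and confirm the key age with the second hairpin.
6. Record blind, at one temperature and calcium concentration, alternating genotypes. Collect resting potential, input resistance, about 100 minis and 20 evoked responses per fly. Input resistance matters because muscle atrophy alone can enlarge minis.

Analyse mini amplitude and quantal content with the fly as the replicate, testing for a genotype by age interaction. If five weeks is essential and survival is poor, muscle GeneSwitch with RU486 allows induction at 25°C.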